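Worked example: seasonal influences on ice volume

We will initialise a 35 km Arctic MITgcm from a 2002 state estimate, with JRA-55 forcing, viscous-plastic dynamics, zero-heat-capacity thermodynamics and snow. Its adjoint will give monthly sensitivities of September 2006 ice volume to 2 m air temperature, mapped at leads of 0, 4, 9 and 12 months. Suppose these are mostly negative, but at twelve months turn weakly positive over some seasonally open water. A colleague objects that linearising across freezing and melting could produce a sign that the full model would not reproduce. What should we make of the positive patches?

An adjoint gives the derivative along the model's actual trajectory, including its seasonal freezing and melting. Crossing those seasons does not itself invalidate the sign for small perturbations. Thresholds at the ice edge and approximations in the adjoint dynamics can cause errors, and large anomalies may change the magnitude considerably. To reverse the sign over a coherent region, though, those errors would have to outweigh the thermodynamic response systematically. Threshold trouble is more likely to appear as spikes or grid-scale noise than as weak patches tied to one season and surface type.

The model also contains a physical route to a positive sign. A twelve-month lead falls in September 2005, just before freeze-up. Warmer air over open water adds heat to the ocean and delays ice formation, so some autumn snow falls into the sea instead of accumulating on ice. The extra heat is largely lost that autumn, but the thinner snow cover persists through winter. Snow conducts heat roughly seven times less well than ice, so losing 1 cm removes about as much insulation as losing 7 cm of ice. Faster growth of thin ice would by itself only shrink the initial deficit, whereas reduced snow allows growth to overtake it.

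Zero-heat-capacity thermodynamics may exaggerate the growth response somewhat, and thinner snow brings earlier spring darkening that offsets part of the gain. The extra ice must also survive, or drift to where it can survive, until September. These limits fit an effect that is weak and local.

The positive patches are most likely a real response of the model, in which delayed freeze-up reduces snow insulation and leaves slightly more ice a year later. Forward runs with small positive and negative September anomalies, perhaps 0.5 K, should confirm the sign and show later freezing, thinner snow and greater winter growth under warming. The overall effect of warming remains ice loss.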